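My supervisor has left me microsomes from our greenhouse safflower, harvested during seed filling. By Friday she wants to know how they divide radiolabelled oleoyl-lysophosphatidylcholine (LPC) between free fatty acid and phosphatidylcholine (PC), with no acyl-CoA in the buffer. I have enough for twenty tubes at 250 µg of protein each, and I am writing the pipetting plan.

The usual first move would be to saturate with substrate. Here, that could make hydrolysis win and mask transacylation. Instead, I will assay the endogenous LPC and add the same quantity. If it comes to the expected 14 nmol/mg, each tube gets 3.5 nmol. Spare tubes will cover lower and higher doses, as the evidence for this reversal is scant. Diacylglycerol counts go in with PC, their likely source. Equal parts labelled and unlabelled LPC should halve the specific activity, so I will use half the vial's value when calculating amounts.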